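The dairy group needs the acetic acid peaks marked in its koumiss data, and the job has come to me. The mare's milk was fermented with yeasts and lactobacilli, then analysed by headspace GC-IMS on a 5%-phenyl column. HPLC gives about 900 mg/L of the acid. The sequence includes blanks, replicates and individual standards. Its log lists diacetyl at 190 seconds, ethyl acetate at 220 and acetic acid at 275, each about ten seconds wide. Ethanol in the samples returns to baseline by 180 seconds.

The main job is to match the samples to the acetic acid standard in both retention and drift time, and here I can take that match at face value.

I would hesitate if the acid shared its position with ethyl acetate or diacetyl. That happens on some 5%-phenyl setups, where a yeasty ferment can show convincing acid peaks that really belong to those two aromas. Results are mixed from lab to lab, and the way to check is to run the individual standards on one's own instrument. Our log already contains them. The acid comes 55 seconds after the nearer compound, which is several peak widths, and the ethanol tail has ended well before it. None of them can account for a peak at 275 seconds.

So I will follow the normal routine. First I will normalise the drift axis to the reactant ion peak and make sure retention stayed stable across the sequence. Then I will draw a window around each signal in the acid standard, using the lab's normal tolerances, and copy those windows onto every koumiss run.

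I will look at the same windows in the blanks to exclude background and carryover. A sample peak earns the acetic acid label when it falls inside a window, exceeds our detection threshold and recurs in the replicate. I will list multiple ion signals from the acid under one compound name. Diacetyl and ethyl acetate can be marked from their own standards in the same pass.

An empty window will be recorded as a nondetection by IMS, since HPLC has established that the acid is present. The HPLC figure will remain the reported concentration.

The dairy group will get the annotated plots, the peak coordinates and the standard runs. I will keep the current column and drift temperature, and I have no reason to request extra ferments.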